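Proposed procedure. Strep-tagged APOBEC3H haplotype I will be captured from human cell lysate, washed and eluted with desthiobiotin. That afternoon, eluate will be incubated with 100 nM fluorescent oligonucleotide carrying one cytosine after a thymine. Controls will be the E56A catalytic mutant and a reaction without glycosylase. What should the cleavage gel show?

Comments. The enzyme is tested only after release from its support. If a protein doesn't survive such a transfer, a blank can be mistaken for an inability to catalyse. GST-tagged haplotype I from insect cells can mislead in this way, working on glutathione beads but showing nothing after elution, for unknown reasons.

That error requires a preparation that loses its activity on release. Yours is the Strep-tagged protein from human cells, which is known to remain active after desthiobiotin elution. Expect a shorter product band in the complete reaction and none in either control, and proceed as drafted.

1. Elute, and incubate with substrate for two hours at 37°C.
2. Treat with uracil DNA glycosylase and then alkali, and run a denaturing gel.
3. Subtract background and report product divided by the sum of product and remaining substrate.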